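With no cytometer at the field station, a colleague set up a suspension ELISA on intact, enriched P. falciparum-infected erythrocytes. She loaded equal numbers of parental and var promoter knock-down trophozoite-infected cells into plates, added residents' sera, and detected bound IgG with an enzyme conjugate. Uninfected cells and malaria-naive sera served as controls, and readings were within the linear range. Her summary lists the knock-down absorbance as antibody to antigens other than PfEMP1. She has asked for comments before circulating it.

Reading the knock-down wells as PfEMP1-free is the natural first move, but perhaps half their specific absorbance reflects PfEMP1 still on those cells. Changing the detector does not remove it.

She should repeat the plate with a matched SBP1 knockout or lightly digested knock-down cells. For digestion, expose both lines to 10 µg/mL TPCK-treated trypsin in PBS for 15 minutes at 37 °C, alongside PBS-only aliquots. Inhibit, wash, equalize cell numbers and add sera at 1:10. RIFINs reportedly tolerate this dose, whereas 1 mg/mL would destroy targets she wants to measure.

After subtracting uninfected wells and each preparation's naive mean, she should calculate the following for reactive sera:

**Other-antigen share = digested knock-down signal ÷ undigested parental signal.**

The rest is attributed to PfEMP1, with her original PfEMP1 share retained as a conservative value.

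This approach is only lightly validated, so she should seek a plateau over 0, 5 and 10 µg/mL and blot for surviving RIFIN and STEVOR. It cannot correct for trypsin-resistant PfEMP1, and it overstates PfEMP1 if other targets are digested.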